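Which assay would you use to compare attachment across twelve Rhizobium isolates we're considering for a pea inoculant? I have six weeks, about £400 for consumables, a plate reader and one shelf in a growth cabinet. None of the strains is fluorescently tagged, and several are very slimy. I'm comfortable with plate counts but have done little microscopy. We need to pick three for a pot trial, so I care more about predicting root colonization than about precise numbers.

I'd inoculate pea seedlings and do plate counts on washed roots. Crystal violet assays are cheaper, but slime distorts them, and sticking to plastic predicts root colonization poorly.

1. In week one, surface-sterilize and germinate your intended cultivar, and practise with two isolates. Check OD against colony counts for all twelve, since slime skews the relationship.
2. Grow the strains in TY, which gives less slime than mannitol media. Wash twice and dilute to about 10⁶ CFU/mL.
3. Immerse the roots of ten seedlings per isolate for two hours, then rinse identically. Include uninoculated controls and, ideally, a commercial strain.
4. Harvest five for attachment. Grow the others for seven days at 20–22°C in tubes of sterile vermiculite, then rinse and harvest for colonization.
5. Weigh and grind the roots, then drop-plate dilutions on TY. Count while colonies are small, before they merge.
6. Complete two independent runs in weeks two to five, leaving week six spare. If that's too much at once, split replicates across days, with every isolate in each batch.

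This should fit your budget. Choose the three with consistently high day-seven CFU per gram, treating differences under about threefold as ties. Keep two extra plants per isolate from the first run on nitrogen-free solution for four weeks, and reject any strain that fails to make pink nodules.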